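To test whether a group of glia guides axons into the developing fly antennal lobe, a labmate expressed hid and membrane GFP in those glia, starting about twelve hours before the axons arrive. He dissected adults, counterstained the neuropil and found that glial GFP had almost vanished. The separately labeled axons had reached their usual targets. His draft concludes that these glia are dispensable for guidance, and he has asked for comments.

Images like these are the end product of several steps: Hid accumulates, cells die, and their remnants are cleared. The adult shows that those steps finished, but gives no date. The axons may have navigated along glial membrane that disappeared afterward. For pupal neurons, about half the signal can remain two days after driver onset despite almost total adult loss. That figure is thinly supported, and glia may differ, so he needs his own time course.

He should add a driver that starts at least a day and a half before axon arrival. For both drivers, he should image ablated and control pupae at the beginning, middle and end of targeting. Dividing mean GFP by mean neuropil counterstain, at a fixed region and depth, gives R for each brain. Loss at each stage is 1 − mean R(ablated) / mean R(control).

The better driver leaves the least glial material during targeting while preserving the lobe, however alike the adults look. Errors that appear with earlier removal would suggest that lingering glia masked a role. He can call the glia dispensable only for stages when they were largely absent.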